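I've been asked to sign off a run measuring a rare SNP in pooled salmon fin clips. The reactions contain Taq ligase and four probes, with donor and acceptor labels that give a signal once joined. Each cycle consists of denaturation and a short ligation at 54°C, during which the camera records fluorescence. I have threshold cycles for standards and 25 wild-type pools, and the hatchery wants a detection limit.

Is there a read hold to cut? That matters in dye-based ligase chain reaction, where an added hot pause melts unjoined probes for reading and apparently gives the ligase extra time to make false product. Here the camera reads during ligation itself, so measurement adds no incubation. I'll keep the programme and do the usual calculation. I'll fit the standards' threshold cycles against log frequency, subtract three standard deviations from the wild-type mean, and convert that cycle to a frequency using the fitted line. That is the hatchery's detection limit.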